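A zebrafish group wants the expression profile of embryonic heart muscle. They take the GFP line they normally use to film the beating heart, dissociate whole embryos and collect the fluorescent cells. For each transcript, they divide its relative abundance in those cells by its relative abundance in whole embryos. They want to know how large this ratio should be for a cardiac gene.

Let heart muscle supply fractions f of embryonic RNA and p of sorted RNA. An exclusive transcript with abundance a in that tissue has enrichment ap/(af) = p/f. Assuming purity gives 1/f. However, sorting also recovers other fluorescent tissues, supplying embryonic fraction g. With equal recovery, p = f/(f + g), so enrichment becomes 1/(f + g), which markers of fully labelled unwanted tissues share. Thus good imaging labels, like breathless in fly trachea, can sort poorly. Image whole embryos at high gain, assay every labelled tissue's markers by qPCR, and change labels if they rival the cardiac markers.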